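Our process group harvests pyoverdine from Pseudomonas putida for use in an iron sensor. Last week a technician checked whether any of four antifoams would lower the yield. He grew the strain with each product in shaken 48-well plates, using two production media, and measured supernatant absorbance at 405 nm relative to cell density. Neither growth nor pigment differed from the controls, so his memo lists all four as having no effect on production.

Hold the memo until all four antifoams have been retested in Erlenmeyer flasks at one-tenth fill, such as 25 mL in 250 mL at about 180 rpm. Wells can be poorly oxygenated despite shaking, and controls that are already making little pigment may conceal a real loss. Using two media did not test that possibility. Whether P. putida behaves this way is uncertain, which is why a direct comparison is needed.

He should choose one of his media and each product's highest screened dose that permits normal growth. Flasks and fresh plates should share inoculum, medium, solvent and temperature, with their own controls and at least three biological replicates. Antifoam-only blanks matter because droplets scatter light.

At equivalent growth phases, he should divide corrected A405 by density, then calculate treated/control with a confidence interval for each vessel. A product passes under these conditions if both intervals rule out a meaningful loss. If only flasks respond, he should report both outcomes and run the dose series in flasks. For now, his finding covers microplate cultures only.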